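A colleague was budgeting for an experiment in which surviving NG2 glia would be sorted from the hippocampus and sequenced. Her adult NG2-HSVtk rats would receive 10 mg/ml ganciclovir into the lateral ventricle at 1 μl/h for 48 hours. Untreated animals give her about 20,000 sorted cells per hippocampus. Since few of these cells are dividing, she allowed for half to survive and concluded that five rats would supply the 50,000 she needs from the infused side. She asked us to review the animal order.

Estimating survival from resting division is customary, but it overlooks that NG2 glia divide to replace dead neighbors. Under continuous infusion, this apparently exposes almost all of them to killing. At her 240 μg daily dose, expect about 85% loss after one day and over 99% after two. Multiplying 20,000 by less than 0.01 gives under 200 cells per rat, so five rats fall far short. She should consider harvesting within the first day. Results are mixed across laboratories, so she should count NG2/Olig2 double-positive cells in a pilot before ordering.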